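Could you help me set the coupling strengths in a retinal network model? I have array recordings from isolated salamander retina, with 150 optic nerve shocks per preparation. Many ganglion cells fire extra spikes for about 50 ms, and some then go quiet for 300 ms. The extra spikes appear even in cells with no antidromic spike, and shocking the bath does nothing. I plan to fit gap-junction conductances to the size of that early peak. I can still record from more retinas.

Hold off on that fit, because it could greatly inflate your conductances. Stimulating the nerve may briefly make cells more excitable, and neither of your observations excludes that. The peak typically survives a gap-junction blocker that removes the later silence.

First establish which phase belongs in the model.

1. In new retinas, choose cells firing above 1 Hz. Repeat your shocks before and during 100 µM meclofenamic acid, following the same cells.
2. Use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each rate with the 320 ms before the shock, bootstrapping trials with Bonferroni correction.
3. Confirm that the silence disappears, which indicates that the drug acted. Then examine the peak.
4. Separately apply 100 µM picrotoxin with 1 µM strychnine.

Fit a pathway through coupled inhibitory amacrine cells to the suppression that both treatments remove. Give any surviving peak its own shock-dependent term, outside the coupling fit. Label its cause as uncertain, since incomplete blockade, excitatory synapses and efferent fibers remain alternatives to altered excitability.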